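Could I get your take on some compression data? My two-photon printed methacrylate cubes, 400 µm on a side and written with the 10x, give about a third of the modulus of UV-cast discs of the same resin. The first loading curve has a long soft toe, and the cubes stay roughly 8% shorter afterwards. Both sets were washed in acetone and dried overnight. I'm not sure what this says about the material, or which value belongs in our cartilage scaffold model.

My best bet is that the cubes are less fully cured than the discs, with contact errors exaggerating the gap. I wouldn't put either value in the model yet. These are the causes I'd consider, likeliest first:

1. The printed polymer is undercured. Coarse 10x slicing and hatching can leave weak material between lines, which acetone extracts, leaving gaps that close under load. That would explain the low modulus, toe and lasting shortening. Try halving both spacings first, since even overlapping layers may meet only at weakly cured margins, which extra power may not fix. Then try raising the power in 10% steps, staying below bubbling. If you used shell and scaffold mode, switch to solid.
2. The cube isn't seating flat. Your 8% is only 32 µm, so a tilted or domed top being flattened could account for much of it. Check the side profile, measure height optically before and after, and fit the slope beyond the toe. Subtract the frame and mounting compliance too.
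3. Washing and drying affected the sizes differently. Acetone penetrates a small cube much faster than a disc, so it can extract more and cause shrinkage or cracking. Try a gentler wash, such as IPA if it clears your resin, and dry both sets under vacuum.

The quickest check is to cycle a fresh cube five times to about 10% strain, then remeasure its height the next day. If the toe disappears and the slope approaches the disc value, suspect seating or initial compaction. If it stays soft, suspect cure. Recovered height means that part of the shortening was viscoelastic. Comparing the methacrylate C=C band near 1640 cm⁻¹ by Raman in both sets would confirm a cure difference.

For the model, use printed material made with the scaffold's settings, soaked to equilibrium and tested in PBS at 37 °C. Take the relaxed modulus for sustained loading, or the dynamic modulus near 1 Hz for walking. Until then, run both current values as rough dry bounds, remembering that the wet material may be softer.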